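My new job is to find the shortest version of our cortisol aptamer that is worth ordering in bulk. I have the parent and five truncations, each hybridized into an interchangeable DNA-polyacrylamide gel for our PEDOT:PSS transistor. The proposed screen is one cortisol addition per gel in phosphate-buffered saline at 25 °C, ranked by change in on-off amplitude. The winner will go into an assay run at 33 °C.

That ranking could throw away a good truncation. A cortisol aptamer in this gel can be silent at 25 °C while still binding in solution, with a falling signal when cooler and a rising one when warmer. That full pattern rests on one sequence. The only other one known to reverse does respond at 25 °C, so I can't assume my variants will follow their parent.

I'll run all six at 21, 25, 33 and 35 °C and keep the sign of every change. One near-saturating dose will do, set far above the solution Kd since the gel can weaken apparent affinity. I need repeatable responses beside flat vehicle and nonspecific DNA controls. If the gels span device batches, I'll compare directions rather than sizes.

Before I call a silent variant a nonbinder, it gets isothermal titration calorimetry at that temperature against a dilution control. That takes much more DNA and only tells me about the free strand.

Then I'll titrate the variants that respond at 33 °C, and order the shortest with adequate apparent affinity there.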